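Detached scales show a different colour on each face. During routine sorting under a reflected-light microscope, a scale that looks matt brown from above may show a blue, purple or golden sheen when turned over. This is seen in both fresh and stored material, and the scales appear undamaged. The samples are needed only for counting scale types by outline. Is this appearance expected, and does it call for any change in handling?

Yes, this is expected, and no change in handling is needed. The two faces of a scale are built differently. The upper face carries ridges and cross-ribs that scatter light and usually contain much of the pigment, so it looks matt brown. The underside is a smooth sheet of cuticle, typically 100 to 250 nm thick, which produces interference colours as a soap film does. Small differences in thickness give blue, purple or gold, and because the colour is structural it persists in stored material.

For counting, classify by outline whichever way up the scale lies, remembering that a flipped asymmetric scale appears as its mirror image. Make sure everyone sorting knows that a shiny scale and a brown one can be the same type. If the sheen is distracting or upsets automatic thresholding, use transmitted light or diffuse the lamp, which makes the two faces look more alike.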